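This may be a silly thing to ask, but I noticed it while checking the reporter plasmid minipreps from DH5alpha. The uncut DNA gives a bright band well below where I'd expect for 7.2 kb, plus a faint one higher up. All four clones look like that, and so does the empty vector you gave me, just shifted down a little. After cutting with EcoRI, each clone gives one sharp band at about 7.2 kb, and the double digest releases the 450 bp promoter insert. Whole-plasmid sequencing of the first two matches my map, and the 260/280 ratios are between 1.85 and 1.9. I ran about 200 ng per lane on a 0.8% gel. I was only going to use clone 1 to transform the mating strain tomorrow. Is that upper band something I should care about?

No, that's a normal miniprep. The bright band is supercoiled plasmid, which runs faster than linear DNA of the same size. The faint upper one is most likely nicked circular plasmid, or possibly a little dimer. Both give the same 7.2 kb band when cut, just as you saw, and your sequencing confirms the construct.

Go ahead with clone 1 tomorrow. About 10 to 50 ng is plenty for chemically competent cells, or 1 to 10 ng for electroporation. Include a no-DNA control, add diaminopimelic acid to the recovery medium and plates if your mating strain needs it, and freeze a glycerol stock of clone 1 if you haven't already.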